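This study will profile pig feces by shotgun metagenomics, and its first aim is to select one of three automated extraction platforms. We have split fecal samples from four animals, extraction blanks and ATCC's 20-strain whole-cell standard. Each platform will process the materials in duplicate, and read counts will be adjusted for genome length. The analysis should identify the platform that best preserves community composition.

We will first add a whole-cell mock from a second supplier to every platform. One product can miss its label for reasons of its own, and ATCC's can yield severalfold excess Bacillus, so the closest match might reward an offsetting bias.

We will divide observed by expected abundance for each genus in each mock. If all platforms severely distort one mock in the same way while recovering the other, we will report the distorted mock and rank on the other alone. A platform that fails both while its competitors pass will be considered suspect.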